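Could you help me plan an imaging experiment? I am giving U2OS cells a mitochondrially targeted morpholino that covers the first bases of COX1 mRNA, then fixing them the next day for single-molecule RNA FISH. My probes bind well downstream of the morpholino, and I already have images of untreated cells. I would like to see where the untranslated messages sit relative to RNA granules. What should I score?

Score spots per cell before scoring position, because much of the COX1 mRNA may vanish early, even without cleavage by the morpholino. Its stability in isolated mitochondria does not carry over to cells. Image an untargeted mitochondrial transcript too, and add coverslips with an internal-site morpholino, which should preserve the signal. Confirm the block by labeling newly synthesized proteins under emetine.

Lost translation is the suspected cause, yet labs inexplicably find lower, higher or unchanged COX1 mRNA with ribosome inhibitors. Check depletion in your line, and recheck for any other target.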